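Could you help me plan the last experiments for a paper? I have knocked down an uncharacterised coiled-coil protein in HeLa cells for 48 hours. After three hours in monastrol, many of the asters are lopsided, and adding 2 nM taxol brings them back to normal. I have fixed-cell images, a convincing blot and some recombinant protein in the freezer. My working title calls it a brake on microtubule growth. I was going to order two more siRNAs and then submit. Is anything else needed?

Hold the title. Losing an assembly promoter can also give lopsided, taxol-rescued asters, and extra siRNAs only address specificity. So far, you have shown involvement in spindle dynamics.

Find the direction first. Ice control and depleted cells for an hour, rewarm, and measure prometaphase spindle volumes over time, including time zero to reveal surviving polymer. Delayed recovery suggests that your protein supports assembly.

Next, combine 1 µM protein, 1 mM GTP and 2.5–5 µM tubulin at 37 °C, under conditions where buffer and BSA controls stay unassembled. Read absorbance at 340 nm and confirm filaments microscopically. To test inhibition, raise tubulin until controls assemble.

For stabilisation, polymerise 12 µM tubulin for an hour without taxol, with up to 5 µM protein. Chill for 30 minutes, spin cold, and compare pellet/(pellet + supernatant) against buffer.

Name the role when cells and biochemistry agree, and track mitotic EB3 comets before mentioning speed. This caution rests on one protein, and other labs' findings vary, so let these tests decide for yours.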